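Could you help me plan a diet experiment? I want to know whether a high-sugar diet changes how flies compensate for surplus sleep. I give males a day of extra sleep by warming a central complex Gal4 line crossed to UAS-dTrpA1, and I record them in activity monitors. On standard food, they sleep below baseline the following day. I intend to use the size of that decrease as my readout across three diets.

Before comparing diets, check whether the decrease survives when tsh-Gal80 blocks Gal4 in the ventral nerve cord. Brain neurons can induce sleep while cord neurons in the same line produce the later loss, so your readout might have nothing to do with compensation. Parental controls would not expose this.

Run your males with and without Gal80, alongside driver-only and effector-only controls of both kinds. Keep your lighting, and record a 22°C baseline, 24 hours at 29°C and a full recovery day. Confirm by GFP imaging at fixed settings that the cord goes dark and the brain target stays labelled. A target that expresses tsh rules this approach out.

Calculate (experimental − its baseline) − (control − its baseline) for activation and recovery separately, and test the Gal80 difference in each.

If the flies gain just as much sleep but no longer lose any afterwards, abandon this readout. If both phases persist, use the Gal80 flies for the diets, treating homeostasis as unproven. The split has limited support so far, and your line may show a real rebound.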